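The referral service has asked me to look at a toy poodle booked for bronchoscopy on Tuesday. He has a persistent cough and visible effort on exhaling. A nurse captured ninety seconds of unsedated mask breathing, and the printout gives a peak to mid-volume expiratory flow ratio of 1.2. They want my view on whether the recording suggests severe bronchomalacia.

I can't take comfort from that ratio, since both flows may come from a brisk initial emptying. What matters is whether a long, faint outflow follows, occupying plenty of time but almost no width on a loop.

I'll replot five to ten consistent breaths as flow and remaining volume over time. Then I'll time the stretch from flow sinking below 25% of peak until sustained inspiration, and divide by the whole expiratory duration. A median above 0.14, with leaks and pauses excluded, earns a tentative flag. That threshold is unvalidated, so Tuesday's bronchoscopy matters either way.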